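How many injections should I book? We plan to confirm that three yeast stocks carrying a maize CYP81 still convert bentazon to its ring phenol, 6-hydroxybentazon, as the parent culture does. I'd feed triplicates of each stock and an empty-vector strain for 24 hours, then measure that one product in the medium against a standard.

Background oxidation by yeast is the obvious concern, but your empty-vector cultures cover it.

What could enlarge the booking is your reliance on one late measurement of a first oxidation product. Such products can vanish into a later, irreversible step. With pinoxaden, a day in CYP81 yeast yields the carboxylic acid in place of the plant's alcohol, so an active strain can look dead unless you search for both.

That route requires a primary alcohol, whose carbon still has the hydrogens needed to form an aldehyde and then an acid. Your hydroxyl group sits directly on an aromatic ring, and a phenol cannot go that way. You need no acid channel or early samples to catch it.

Keep the single harvest and measure 6-hydroxybentazon as planned. Book twelve sample injections, plus your usual blanks and standards.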